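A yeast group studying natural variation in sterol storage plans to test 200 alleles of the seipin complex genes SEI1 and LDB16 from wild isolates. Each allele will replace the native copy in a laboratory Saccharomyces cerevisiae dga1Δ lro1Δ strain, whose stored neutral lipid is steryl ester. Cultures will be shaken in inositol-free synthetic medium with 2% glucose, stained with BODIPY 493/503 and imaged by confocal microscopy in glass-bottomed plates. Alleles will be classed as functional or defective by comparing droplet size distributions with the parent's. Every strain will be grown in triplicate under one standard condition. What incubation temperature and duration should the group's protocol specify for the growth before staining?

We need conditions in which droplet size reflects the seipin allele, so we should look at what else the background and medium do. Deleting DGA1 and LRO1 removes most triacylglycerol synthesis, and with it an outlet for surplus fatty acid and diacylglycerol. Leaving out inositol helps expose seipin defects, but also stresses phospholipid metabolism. We have been assuming that a medium which exposes seipin defects in ordinary yeast will also do so without triacylglycerol. Is there enough lipid left to package badly? With only steryl ester, droplets may be so few and small that even a null resembles the parent. That would make defective alleles look functional, and replication would do little to help.

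We can reason our way to wanting more stored ester, but not to the condition that provides it. For that we rely on a small amount of experimental evidence: at 30°C seipin loss looks mild, whereas growth at 37°C increases ester content and droplet number, and mutants develop obvious tiny and supersized droplets. The parent tolerates this despite the altered lipid metabolism and missing inositol. Warming changes membranes too, so the mechanism is uncertain. Imaging the parent and one null at both temperatures would show the difference.

We should specify 37°C with shaking for 24 hours, from an OD600 of about 0.1 to stationary phase, since 30°C risks hiding defects. Include a sei1Δ reference in each batch, and check that every culture has reached stationary phase.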